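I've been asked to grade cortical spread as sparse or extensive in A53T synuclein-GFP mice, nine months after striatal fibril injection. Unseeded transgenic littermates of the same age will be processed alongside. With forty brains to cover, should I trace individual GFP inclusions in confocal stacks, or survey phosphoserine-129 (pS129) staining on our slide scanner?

Background from overexpression is the usual fear, but the littermates will show me that baseline.

The survey does rely on one marker, and injured cells sometimes escape those. Impaired tumour T cells can evade receptor-binding probes, probably because binding is too weak. Here, a small subset of inclusions lacks pS129 and, inexplicably, often accompanies pyknosis. For a death rate, I would need GFP-defined inclusions, with long-lived astrocytes scored apart.

To mislead me, though, the missing subset must carry much of what I'm measuring. It can carry much of the death, but most inclusions in this line do stain. Omitting a small minority won't make extensive spread look sparse.

I'll use the scanner. I'll stain matched cortical levels for pS129, set background from the littermates, scan with constant exposure, and grade each brain against the same criteria.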